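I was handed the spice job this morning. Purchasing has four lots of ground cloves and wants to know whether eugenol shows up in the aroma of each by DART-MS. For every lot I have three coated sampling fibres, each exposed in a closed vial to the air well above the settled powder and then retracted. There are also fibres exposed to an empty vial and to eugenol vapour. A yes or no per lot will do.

My first thought on reading "ground cloves" was the inlet. When powder or dried plant tissue sits bare in the hot gas, bits can blow into the interface and keep giving signal during later runs. If I were presenting the spice itself, I would clamp it inside a folded filter-paper cone.

But these fibres only met the air above the powder. They carry sorbed vapour, and no clove material will go near the source. There is nothing for paper to catch, so I will desorb them directly as we normally do.

I will use helium in positive mode, mount each fibre at the same spot in its usual holder, and keep the gas temperature within the coating's rated limit. The empty-vial fibre goes first, followed by the eugenol reference to establish which ions to look for. Once the background has recovered, I will run the lots with blanks between them. A lot gets a yes if its replicates show the reference ions clearly above the blank. I should start now, before the fibres lose their volatiles.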